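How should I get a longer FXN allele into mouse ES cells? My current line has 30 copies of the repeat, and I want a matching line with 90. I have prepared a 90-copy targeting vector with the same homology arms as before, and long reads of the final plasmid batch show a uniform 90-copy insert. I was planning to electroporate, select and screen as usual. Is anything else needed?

Go ahead with ordinary targeting. When longer vectors collapse, the alternative is to cut beside the integrated FXN repeat with wild-type Cas9, since nicking may give no expansions, and screen hundreds of clones for rare gains. Labs have mixed results with that route, so it needs checking in a pilot. Your final preparation already holds the full tract, however, so you can introduce the length you want directly. Electroporate, select and confirm correct integration. Then size the repeat by PCR and verify it by long-read sequencing in the clones you keep.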